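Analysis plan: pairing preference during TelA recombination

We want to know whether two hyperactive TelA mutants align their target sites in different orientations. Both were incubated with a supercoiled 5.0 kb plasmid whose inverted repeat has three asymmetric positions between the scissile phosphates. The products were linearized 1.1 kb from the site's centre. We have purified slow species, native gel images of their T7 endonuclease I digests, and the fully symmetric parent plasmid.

We will first establish whether each digest retains any orientation information. Scoring only textbook two-arm products could miss most of the DNA, because such junctions can yield mainly individual arms, as though all four strands were cleaved. Three asymmetric positions offer no assurance, since the same plasmid can give either pattern.

Bands at 3.9 and 1.1 kb will be assigned as single arms, which cannot reveal orientation. Bands at 7.8 and 2.2 kb will indicate joined like arms, and 5.0 kb will indicate one long arm with one short arm. Undigested junction will control for carried-over substrate and telomere resolution products. Digested unreacted linear plasmid will control for cutting at the site.

Where single arms dominate and two-arm bands are unclear, orientation will be recorded as unreadable. Missing 7.8 and 2.2 kb bands will not then count as evidence of a preference. We will repeat those samples with less nuclease over a time course.

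The cause of the variation is unknown, and the evidence is qualitative. Each mutant's symmetric and asymmetric junctions will therefore be digested under identical conditions, and only clear two-arm patterns will be compared.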